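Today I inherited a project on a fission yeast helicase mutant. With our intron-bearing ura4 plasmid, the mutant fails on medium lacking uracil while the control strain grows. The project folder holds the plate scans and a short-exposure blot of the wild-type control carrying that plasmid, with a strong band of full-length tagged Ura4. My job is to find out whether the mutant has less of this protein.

The usual move is to blot the plate reporter, which fails when wild type makes enough enzyme to grow but too little to see. That would send me looking for a better-spliced construct. Here, though, the folder shows a strong wild-type band from this very plasmid, so a decrease has plenty of room to show. I will keep the reporter, grow both strains with uracil while maintaining plasmid selection, and load equal amounts of extract. Then I will compare unsaturated full-length bands against a loading control.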